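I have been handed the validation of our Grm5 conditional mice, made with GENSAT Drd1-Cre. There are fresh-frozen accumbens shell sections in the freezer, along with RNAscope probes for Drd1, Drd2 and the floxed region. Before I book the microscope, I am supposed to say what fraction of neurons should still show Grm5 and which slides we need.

A neuron that has recombined stays recombined, so my slides will reflect every period of Cre expression in its past. Low adult D1/D2 overlap therefore cannot justify answering "half." This driver can remove a transcript from most shell D2 neurons too, so I should also plan for only about a quarter of neurons staying positive, much of that background.

That rules out neighboring D2 cells as my reference. I need Cre-negative littermates and, if obtainable, a germline null in the same run. Even a probe aimed at deleted exons can call about a fifth of null cells positive. I'll check whether ours overlaps retained exons and look for truncated RNA by RT-PCR across the deletion.

I'll fix dot and intensity cutoffs on the reference tissues, score blind, and convert each cell type's positive fraction to retention: (conditional − null) / (Cre-negative − null). Selectivity means nearly zero in D1 and nearly one in D2.

The evidence for D2 loss covers one gene's mRNA and could reflect indirect downregulation, so our allele needs its own answer.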